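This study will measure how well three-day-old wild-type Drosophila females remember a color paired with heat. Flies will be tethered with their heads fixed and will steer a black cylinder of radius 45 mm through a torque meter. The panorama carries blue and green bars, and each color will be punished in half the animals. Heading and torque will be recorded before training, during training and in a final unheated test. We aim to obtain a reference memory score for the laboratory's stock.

Pattern elevation will be settled before the reference score is estimated. On black, bars at or below eye level can give almost no memory while discrimination and heat avoidance remain intact. Neither of those measures will therefore be accepted as validation of the layout.

1. The starting layout will have four alternating bars, each 40° wide and 20° high, spaced 90° apart and centered at +20°. Edge heights follow R × tan(elevation), giving 7.9 and 26.0 mm above the eye.
2. Each head will be measured and leveled under a scaled eyepiece, with the clamp oriented as during recording. We will log frontal retinal elevation as approximately pattern elevation minus upward pitch. Elevation will be varied by moving the bars, since head tilt has little effect on lateral images.
3. The primary outcome will be each fly's heat-off preference index, defined as (safe time − punished time)/total time.
4. Because support for +20° is limited to one strain and apparatus, a pilot will assign separate flies to six elevations, from −20° to +30° at 10° intervals. We will compare them with a Kruskal-Wallis test and select a position by the primary outcome.
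5. A fresh cohort will confirm that position. Only this cohort will supply the reference score and its confidence interval, because selecting the best pilot group tends to inflate its score.
6. Weak memory will prompt a check of bar heights and head pitch, followed by two diagnostics. The pretraining heading histogram will be Fourier-transformed to obtain 2 × A180/(A120 + A72), with A denoting amplitude at the stated angular period. Values near one suggest no spontaneous pattern preference. Training torque will be low-pass filtered at 6 Hz, and spikes beyond three standard deviations from zero will be counted. The spike index, (rate in punished quadrants − rate in safe quadrants)/overall rate, is expected to be highest at elevations that support memory.

The chosen elevation will apply only to the black background and will not be carried over to a white one.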